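How could a creature of habit be mistaken for an explorer? Give people two options, and call it exploration whenever they pick the less valuable. Now swap the rewards. Those who cling to their old choice rack up exploration points. A tally that two different things can increase will favour those with plenty of either.

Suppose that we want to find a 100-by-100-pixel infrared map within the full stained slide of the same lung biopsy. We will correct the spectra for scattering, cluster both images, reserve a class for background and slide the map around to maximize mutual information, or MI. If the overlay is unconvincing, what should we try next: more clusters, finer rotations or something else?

Both suggestions assume that the highest score marks the right answer. But if candidates can collect points by another route, searching harder just finds the best impostor. Our version of habit is glass. MI doesn't know what a label means, so tissue sitting neatly over glass counts in a window's favour. Part-empty windows can beat the truth, and we might wrongly decide that spectra and stain are unrelated.

So change the score, because merely naming background doesn't remove its pull. Go back to raw absorbance to find the empty infrared pixels, and mark the near-white ones in the stain. Call the fraction empty in both images b, and in just one, m. Now maximize restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b), taking the last term as zero when b is zero. Start α at 0.25. Any tissue cluster may still pair with any other, but tissue on glass pays a small toll. Then see whether the vessels and airways line up.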